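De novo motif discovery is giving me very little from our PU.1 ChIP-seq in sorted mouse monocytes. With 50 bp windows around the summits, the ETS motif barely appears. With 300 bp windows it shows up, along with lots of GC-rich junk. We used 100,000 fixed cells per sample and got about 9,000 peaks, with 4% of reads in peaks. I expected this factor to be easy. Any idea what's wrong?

Your summits are probably imprecise, so the motif often falls outside 50 bp, while 300 bp admits GC-rich promoter background. PU.1 usually gives tens of thousands of peaks, so 9,000 with 4% of reads in peaks also suggests a weak IP.

Run CentriMo with the known PU.1 motif on 500 bp windows, comparing your strongest and weakest thousand peaks, and check your insert sizes.

- If only strong peaks show a central motif, low signal is likeliest, as 100,000 cells is marginal for conventional ChIP. High duplication would support this. Pool 1 million or more cells and use a validated antibody.
- If even strong peaks show a broad motif distribution, suspect long fragments. Fix in 1% formaldehyde for 10 minutes, shear to 150 to 300 bp and sequence paired-end. On-bead tagmentation (ChIPmentation), common at this input, may also blur summits by favouring long inserts and mixing the strands. If you used it, check that forward 5′ ends fall left of strong, isolated motifs and reverse ends right. If they're mixed, use fragment-coverage summits now and adapter ligation next time.
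- If the motif dips at the centre or flanks it, suspect a wrong fragment shift. Rerun MACS2 with the measured --extsize and --nomodel, or -f BAMPE for paired reads.

For the current data, call against input, remove blacklisted regions, and run HOMER on the top 1,000 to 2,000 distal peaks with -size 150. Its GC-matched background should suppress much of the junk.

If you can't sort more cells, switch to CUT&RUN on 100,000 unfixed monocytes with an IgG control.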